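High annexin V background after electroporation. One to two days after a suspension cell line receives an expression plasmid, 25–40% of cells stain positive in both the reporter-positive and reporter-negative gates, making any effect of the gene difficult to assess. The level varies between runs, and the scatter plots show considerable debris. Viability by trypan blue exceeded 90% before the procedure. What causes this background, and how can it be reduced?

The likeliest cause is injury from the electroporation itself, since reporter-negative cells are equally affected. Three sources are worth addressing, in this order:

1. The pulse or handling is too harsh. Try lowering the voltage in 10% steps or using a gentler program. Use log-phase cells, limit time in electroporation buffer to 15 minutes, and recover in warm, antibiotic-free medium.
2. The DNA is toxic, which can affect cells without detectable reporter. Use an endotoxin-free preparation and try half and a quarter of the current dose.
3. Early casualties and debris are being counted. Remove them by density gradient the next morning, or reduce debris by spinning at 100 × g for 10 minutes. Include a viability dye and score annexin-positive, dye-negative cells separately. Sample before cleanup too, in case the gene kills quickly.

To distinguish these, compare untreated, pulse-only and reporter-only cells at 24, 48 and 72 hours. Death after the pulse alone implicates the settings, while additional death with the reporter implicates DNA. If untreated cells exceed about 5–10%, check harvesting and titrate the annexin.

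Pulsing also transiently exposes phosphatidylserine on surviving cells, so later readings are often cleaner. If background remains high, switch to mRNA, which is usually better tolerated, or make a doxycycline-inducible stable pool to separate expression from delivery.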